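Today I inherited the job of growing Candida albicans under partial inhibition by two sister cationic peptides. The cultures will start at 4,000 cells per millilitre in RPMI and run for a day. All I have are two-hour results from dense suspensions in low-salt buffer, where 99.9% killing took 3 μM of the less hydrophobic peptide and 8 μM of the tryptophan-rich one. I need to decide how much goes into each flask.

I must titrate each peptide separately under my actual culture conditions, find the concentration that cuts XTT reduction by 90%, and start at one quarter to one half of it. A blanket tenfold increase for salt could stop growth. The tryptophan-rich peptide may tolerate salt, and fewer cells with longer exposure could put its sublethal dose below 8 μM. Its sister might need tens of times its buffer value for full inhibition. Composition is only a clue, so I will confirm reduced but substantial growth and mostly intact membranes.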